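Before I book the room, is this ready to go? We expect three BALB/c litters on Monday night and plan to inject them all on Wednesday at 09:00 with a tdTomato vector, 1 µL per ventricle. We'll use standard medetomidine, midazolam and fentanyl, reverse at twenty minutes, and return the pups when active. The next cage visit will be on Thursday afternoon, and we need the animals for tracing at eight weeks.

People often worry about overfilling the ventricles, but your 1 µL is comfortably within the conventional 2 µL.

I'd look harder at the calendar. You are giving a potent treatment during rapid development, and then looking away once the animals move. At such a stage, a day's difference in age can decide whether a drug is tolerated, and prompt recovery shows only that the sedation has lifted.

Pups born on Monday night will be roughly 26-39 hours old on Wednesday morning. With this regimen, being past the first day gives no protection. Expect them to wake nicely and die 12-24 hours later, perhaps because their cardiorespiratory system isn't ready. You could lose all three litters before Thursday's visit, and might well blame the vector batch.

Your anaesthetic rules out injection before about 48 hours, whereas pups tolerate it at 48-72. That line is drawn from limited evidence, so aim for 54-60 hours, counted from the latest time the last pup could have arrived. If births are known to be over by 07:00 on Tuesday, book Thursday at 13:00.

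Make sure the litter is healthy, and treat only a few pups at first. Keep them warm and check breathing, colour and milk spots against untreated littermates repeatedly for 24 hours, including overnight, then daily. Hold back further litters until those pups have passed, even if that means using later births.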